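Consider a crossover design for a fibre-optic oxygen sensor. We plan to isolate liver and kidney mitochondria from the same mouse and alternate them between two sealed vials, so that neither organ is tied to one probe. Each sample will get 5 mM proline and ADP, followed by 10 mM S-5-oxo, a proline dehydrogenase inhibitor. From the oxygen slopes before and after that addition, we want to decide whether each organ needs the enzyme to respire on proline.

Swapping the vials takes care of probe bias, but this design will still mislead you. Under these conditions, S-5-oxo slows liver respiration and has no detectable effect on kidney respiration. Yet both organs respire on proline through proline dehydrogenase. Nobody knows why they respond differently.

So change the inhibitor. Tetrahydro-2-furoic acid, or THFA, works dose-dependently in both. Hold your vials at 37 °C with 5 mM proline and 2 mM ADP, and titrate THFA up to 10 mM beside a vehicle control. Keep out glutamate plus malate, which hide the proline signal, and succinate, which acts synergistically with proline. Because you cannot assume specificity at millimolar doses, repeat the titration separately on succinate alone.

What if a slope still refuses to move? Then you measure the enzyme's activity with and without the compound. An unchanged slope argues against the enzyme only if you have blocked it almost completely under the same conditions. For our crossover, then, we give both organs THFA and look for a fall on proline that is absent on succinate.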